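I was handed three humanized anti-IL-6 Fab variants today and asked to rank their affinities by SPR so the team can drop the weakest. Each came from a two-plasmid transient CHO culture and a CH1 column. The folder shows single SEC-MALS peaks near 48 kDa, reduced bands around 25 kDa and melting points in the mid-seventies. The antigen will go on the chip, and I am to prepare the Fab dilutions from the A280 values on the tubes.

My fitted on-rates will depend on the concentrations I enter, and A280 counts all protein. If only half a sample is Fab, its on-rate will look half as large and its KD twice as large, with the off-rate unchanged. We could discard a good variant that way.

Does the folder show that these are mostly Fab? It shows stable dimers containing CH1. Some humanized heavy chains evade retention by BiP and leave the cell paired with themselves, despite co-transfected light chain. Such an Fd homodimer matches Fab in capture, size, gel pattern and melting point, but I would not expect it to bind IL-6. The tendency depends on sequence, so my variants could differ. Even a good sensorgram would only prove that some molecules bind.

So pairing comes first, in this order.

1. I will sum the chain masses for Fd–light, Fd–Fd and light–light for each variant, deduct 2 Da per disulfide and account for modifications. Then I will look for each by intact LC-MS without reduction. This is the deciding measurement.
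2. I will request Fd-only transfections, purified over the same resin. A generous yield of clean dimer would flag a susceptible variant and give me a reference, though it cannot tell me what is in these tubes.
3. Wherever Fd–Fd appears, I will separate the reduced chains and obtain a calibrated molar Fd:light ratio, R. Provided Fab and Fd–Fd are the only species, the dimer fraction is (R−1)/(R+1). An R of 2 would mean one third is dimer.
4. I will have affected variants remade with more light-chain plasmid, starting at a fivefold excess. Light-chain affinity capture ought to rescue the existing stocks, but that is an inference I would have to test.
5. I will repeat intact mass and binding on anything remade or repurified, and then rank.

Meanwhile, I will tell the team that each tube could hold Fab, Fd homodimer or both.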